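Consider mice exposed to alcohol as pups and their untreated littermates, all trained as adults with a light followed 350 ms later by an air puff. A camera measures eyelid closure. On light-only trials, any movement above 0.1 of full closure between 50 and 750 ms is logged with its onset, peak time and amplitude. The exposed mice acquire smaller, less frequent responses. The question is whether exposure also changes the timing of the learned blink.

Each logged event is either a learned blink or a small spontaneous movement. Suppose a learned blink occurs with probability p, and a spontaneous movement is logged with probability q on the remaining trials. The spontaneous share is

`f = (1 − p)q / [p + (1 − p)q]`

Thus f rises as learning weakens, even with q fixed. If learned and spontaneous latencies have means L and R and standard deviations sL and sR, then

`observed mean = L + f(R − L)`

`observed variance = (1 − f)sL² + f·sR² + f(1 − f)(R − L)²`

Evenly scattered events put R at 400 ms. For a hypothetical f of 0.25, a 200 ms onset appears at 250 ms and a 340 ms peak at 355 ms. Raw averages therefore shift without any change in learned timing.

We cannot label each event, but spontaneous ones tend to be small, so amplitude serves as an imperfect marker. The procedure follows from this.

1. Keep light-only detections with stable baselines, and plot amplitude against latency by group. Look for small events spanning the window, compare with the first session, and estimate q from stimulus-free stretches.

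2. Most importantly, hold amplitude constant in the main model. For onset and peak separately, fit `latency ~ exposure + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`. Centering within mouse or group would erase the size difference that needs adjusting. Require overlapping amplitudes, and use a spline for curvature.

3. Refit without amplitude, then reduce f directly with a threshold above the scatter, chosen blind to exposure. A gap removed by adjustment or that threshold may reflect weak learning, while one persisting among large, size-matched blinks supports mistiming.

4. Since adjusting means leaves the added variance, compare each mouse's standard deviation divided by its mean at both thresholds.

5. Give frequency, amplitude and adjusted timing with confidence intervals. Include unadjusted timing, since holding size constant can also remove a real effect linked to it.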